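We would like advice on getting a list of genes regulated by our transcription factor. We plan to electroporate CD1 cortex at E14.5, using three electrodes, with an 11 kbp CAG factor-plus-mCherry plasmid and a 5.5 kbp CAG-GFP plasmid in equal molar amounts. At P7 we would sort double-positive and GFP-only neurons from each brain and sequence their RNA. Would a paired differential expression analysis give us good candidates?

That contrast would mix the factor's effects with differences in neuronal birthdate and position. In mouse cortex, the bigger of two co-electroporated plasmids labels later-born, superficial neurons, whereas the smaller also labels deeper ones. Equal molarity and a common promoter do not prevent this. Your GFP-only gate would collect a deeper population from the outset, and pairing by brain cannot remove a bias present in every brain.

Fix this in the constructs, because equal sizes largely prevent the segregation. Pad the GFP plasmid to 11 kbp with noncoding DNA outside the cassette. Make an mCherry-only control of 11 kbp as well, since merely deleting the factor would create another mismatch.

Give littermates the padded GFP with either the factor or the control, at 2 μg/μL per plasmid. Use identical settings for both groups: six pulses of 50 ms at 35 V, spaced 1 s apart. At P7, sort double-positive neurons from the same area in each group, treating each brain as one replicate. Draw your candidates from factor versus size-matched control.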